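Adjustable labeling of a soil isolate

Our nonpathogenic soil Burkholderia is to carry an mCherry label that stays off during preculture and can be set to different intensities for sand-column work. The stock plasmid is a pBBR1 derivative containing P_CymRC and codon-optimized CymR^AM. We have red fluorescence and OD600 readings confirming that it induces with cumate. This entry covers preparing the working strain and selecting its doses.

Background from this plasmid depends on repressor residues 110 and 171. The evolved S110G and A171V substitutions increase leak and shorten the adjustable range, so calibrating the stock plasmid alone falls short.

1. Revert both to Ser110 and Ala171, preserving P_CymRC and the codon-optimized cassette. This gives the main improvement.

2. Compare it with the stock and canonical circuits on pBBR1, because evidence covers only two species. Resolve unexpected rankings with reciprocal residue swaps.

3. Check whether the isolate degrades cumate, since that would require separate validation.

4. Test solvent alone and a few micromolar to about 200 µM cumate, extending until output plateaus because hosts differ. Read baseline, maximum and graded range separately from (fluorescence − blank fluorescence)/(OD600 − blank OD600).

5. Blot uninduced cells, then assay an enzyme reporter against an enzyme-free strain, since fluorescence can miss leak. If the remainder matters, try single-copy integration and retest.

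6. Compare empty circuit and circuit-free backbone with and without cumate before interpreting column behavior, because the repressor alone can alter the Burkholderia proteome.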